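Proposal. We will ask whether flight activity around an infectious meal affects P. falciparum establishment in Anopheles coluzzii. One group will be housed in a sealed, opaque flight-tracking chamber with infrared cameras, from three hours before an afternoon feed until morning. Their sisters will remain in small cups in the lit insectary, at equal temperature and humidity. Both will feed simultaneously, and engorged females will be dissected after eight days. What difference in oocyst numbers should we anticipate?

Review. The apparatus changes more than the variable it was chosen to study. When only one group enters a special enclosure, everything about that enclosure contributes to the contrast, and the result tends to be attributed to whichever feature interested the investigator.

This chamber provides darkness as well as room to fly. Even if flight is irrelevant, I would anticipate more oocysts in the chamber group, inviting the mistaken conclusion that activity helps the parasite. A real cost of flight could equally be concealed.

For reasons still unexplained, A. coluzzii kept dark from a few hours before feeding until the next morning show higher oocyst prevalence and intensity. Simultaneous meals of similar size do not abolish the difference. The applicants should place the small cups inside the same chamber, so that both groups have three dark hours beforehand, feed under cover, and stay dark for about 18 hours afterwards. Both should then return to 12:12 together, with prevalence and intensity compared across several independent feeds.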